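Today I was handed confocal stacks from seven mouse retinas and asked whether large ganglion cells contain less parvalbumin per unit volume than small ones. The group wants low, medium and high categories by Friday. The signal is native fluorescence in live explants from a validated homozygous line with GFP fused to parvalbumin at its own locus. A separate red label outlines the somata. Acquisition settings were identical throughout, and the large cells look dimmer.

The main job is to measure background-subtracted mean GFP intensity inside masks drawn from the red channel. I want means because summed intensity would favor big somata simply for their size.

Do I need to confirm the order some other way first? I would if this were immunostaining. An antibody can identify the correct cells while underreporting one type, perhaps because its epitope is masked there, and I would then want a second antibody before trusting even ranks. A Cre reporter would not serve either, since its brightness follows a separate promoter.

Here, though, the fluorophore is part of the endogenous protein, and the tissue is alive. No antibody has to reach an epitope, so that source of bias is absent and I can use the ordinary analysis.

I will check for saturation, compare cells at similar depths, and divide each value by its retina's median. Then I will assign tertiles and compare large and small cells, with mice as replicates. If the large cells remain dimmer, I will report a lower concentration of tagged parvalbumin.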